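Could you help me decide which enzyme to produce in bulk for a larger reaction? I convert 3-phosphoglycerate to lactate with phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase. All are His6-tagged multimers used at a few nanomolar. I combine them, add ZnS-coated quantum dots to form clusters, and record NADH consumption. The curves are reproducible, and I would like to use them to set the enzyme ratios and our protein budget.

Flux through these clusters depends on the order in which they were assembled. Binding is rapid and tight, which probably fixes each enzyme's neighbors. Your premixed curves may therefore understate the achievable rate and inflate your budget.

Settle assembly first. To buffered dots, add mutase, enolase, kinase and finally dehydrogenase, with gentle mixing and a 10-minute wait after each. Avoid the opposite sequence, which tends to fall below premixing. Also make a version in which a quarter of the dots precedes each enzyme, leaving 10 minutes between additions. Fresh dots can lift flux again.

Not every lab sees a gain, so run both beside your premix and free enzymes in triplicate. Match enzyme concentrations and final incubation, and assay without shaking.

Using the fastest preparation, titrate the dots. Then measure each enzyme's Km and turnover number on particles, since attachment can change its kinetics. Simulate the cascade with those constants to select ratios, confirm the predicted rate at the bench, and base your production quantities on that confirmed recipe.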